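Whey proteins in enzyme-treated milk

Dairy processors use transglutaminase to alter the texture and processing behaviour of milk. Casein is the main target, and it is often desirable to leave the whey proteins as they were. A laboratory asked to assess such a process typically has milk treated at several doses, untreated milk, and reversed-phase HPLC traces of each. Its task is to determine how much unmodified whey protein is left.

The customary calculation divides each whey peak area after treatment by the control area, but this can overstate survival. Cross-linked products appear to elute within the whey peaks, which may therefore stay level or enlarge while monomer is lost. The error has not been quantified, and validation on ordinary milk does not exclude it.

Confirmation must come from a different basis of separation. Give all doses, including zero, the same incubation and inactivation, and retain an unheated reference. Resolve them by non-reducing SDS-PAGE on a 4–20% gradient gel alongside milk protein standards. Whey monomer bands that diminish with increasing enzyme indicate modification, irrespective of peak area. Calibrate the densitometry before quoting a percentage.

For an overall figure, acidify to pH 4.6, filter at 0.45 µm, and determine Dumas nitrogen. Correct for non-protein nitrogen and dilution, multiply by 6.38, and divide by the control value. Inspect this filtrate electrophoretically too, since soluble linked protein would be counted.

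Some processes may truly spare whey proteins. Make that claim only when sufficiently precise independent measurements support it for the enzyme preparation and conditions in use.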